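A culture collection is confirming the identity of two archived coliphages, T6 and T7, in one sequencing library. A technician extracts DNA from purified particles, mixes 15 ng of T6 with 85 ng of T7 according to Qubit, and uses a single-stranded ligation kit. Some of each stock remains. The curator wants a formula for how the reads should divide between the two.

The counts arise in two steps: fluorescence determines how much DNA is pipetted, and the library then samples what was delivered.

Let m be the Qubit mass and k the factor by which it reads low. The delivered mass is k × m. Ordinary DNA has k = 1. T6, like T4, carries glucosylated hydroxymethylcytosine, which probably interferes with the dye, so k = 3 is a reasonable starting value.

If a fraction e of each DNA becomes library, its reads are proportional to e × k × m. Single-stranded ligation recovers both kinds fairly well, so e approximately cancels on normalizing:

Read share = k × m / Σ(k × m).

T6 should thus receive about 45/(45 + 85), or 35%. The obvious answer of 15% wrongly assumes that k cancels too. With multiple displacement amplification, e would not cancel, and severe loss of the modified genome would be expected.

The starting value comes mainly from T4, whose glucosylation differs from T6's, so measure it afresh. Remove RNA and free nucleotides, find each stock's absorbance-to-Qubit concentration ratio, and divide T6's ratio by T7's. The prediction may still run high if some ligation-library penalty remains.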